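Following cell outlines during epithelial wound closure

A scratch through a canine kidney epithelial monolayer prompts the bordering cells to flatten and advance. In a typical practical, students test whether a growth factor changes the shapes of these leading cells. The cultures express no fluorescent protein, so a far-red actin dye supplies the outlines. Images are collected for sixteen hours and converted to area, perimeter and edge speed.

Label the monolayer with 0.5–1 µM SiR-XActin for about two hours at 37°C, omitting verapamil, and record with the dye still present. The medium used to clear scratch debris and deliver growth factor must also contain it. The label is lost rapidly in plain medium, whereas a continuous supply can sustain it for over a day.

The choice follows from binding strength. Conventional SiR-actin has an apparent Kd near 6 nM and stabilises filaments, while that of SiR-XActin is near 560 nM. A low dose of the conventional probe is not necessarily harmless: HeLa cells can form aggregates and blebs within six hours at 100 nM, and verapamil can hasten blebbing to within an hour. A dye that changes the cell edge compromises every measurement listed above.

These effects depend on cell type, and the supporting evidence comes from the developers. Therefore, prepare an eighteen-hour pilot with solvent-only controls. Adopt the lowest dose that outlines most cells, produces no aggregates or thickened fibres, and preserves circularity, blebbing and closure speed in transmitted light.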